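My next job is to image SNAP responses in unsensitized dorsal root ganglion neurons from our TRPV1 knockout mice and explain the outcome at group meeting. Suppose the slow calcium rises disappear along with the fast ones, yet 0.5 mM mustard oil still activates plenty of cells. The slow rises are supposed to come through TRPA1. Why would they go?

That is how SNAP behaves in these cultures: losing the TRPV1 gene takes away almost all the slow TRPA1 response, while briefly blocking the channel leaves about two thirds of slow responders. Mustard oil misses the defect.

The cause is unsettled. Continuing TRPV1 activity might sustain TRPA1 expression or function. Alternatively, calcium slipping through incompletely blocked TRPV1 might prime TRPA1 in drug-treated cells. I can't just blame a weak agonist, since weakness doesn't predict the loss.

Ten minutes in 100 µM forskolin plus 50 µM m-3M3FBS restores slow responses in roughly a tenth of knockout neurons. That tells me TRPA1 can work without TRPV1, but not why it stopped.

Since the picture changes between labs and agonists, I should first verify the mismatch here. I'll run knockouts beside wildtype cells with and without 1 µM BCTC, added three minutes before 3 mM SNAP, and score amplitudes and responder numbers over five minutes. Capsaicin will test the completeness of blockade. I'll present BCTC-resistant responses that 100 µM AP-18 removes as TRPA1-mediated, and offer both explanations as hypotheses.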